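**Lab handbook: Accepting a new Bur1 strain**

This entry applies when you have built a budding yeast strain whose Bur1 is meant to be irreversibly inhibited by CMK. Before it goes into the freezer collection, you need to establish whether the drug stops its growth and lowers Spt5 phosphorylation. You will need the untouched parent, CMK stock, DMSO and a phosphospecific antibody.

Growth readings accumulate over many generations, whereas a blot captures one moment. In broth, CMK suppresses phosphorylation within 15 minutes but loses ground by 60–90 minutes, and in our trade's experience sensitized Bur1 cells keep dividing. On agar, the drug stops them for days.

1. Spot threefold dilutions of both strains on YPD containing 10 µM CMK and on a DMSO plate. This avoids rejecting a good strain because of its growth curve.
2. Look for poor growth confined to the new strain on CMK, since the controls exclude general sickness and drug toxicity.
3. Add 20 µM CMK to liquid cultures and collect at 15 minutes, ahead of recovery.
4. On first use, also compare liquid growth and blot at 0, 60 and 90 minutes at your working density, because other labs' outcomes are mixed. If nothing drops, examine the allele, stock and antibody.
5. For longer treatments, try dosing both strains every 20–30 minutes. Confirm by blot, as this is unproven for phosphorylation.
6. Bank the strain once its growth defect and early drop are both specific.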